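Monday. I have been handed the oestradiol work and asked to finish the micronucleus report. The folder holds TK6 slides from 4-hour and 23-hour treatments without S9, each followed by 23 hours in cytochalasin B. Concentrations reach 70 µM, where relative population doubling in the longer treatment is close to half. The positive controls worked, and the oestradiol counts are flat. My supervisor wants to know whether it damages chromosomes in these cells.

I can't write "negative" yet. The toxicity tells me we dosed high enough, but oestradiol can need two days of contact to produce micronuclei. Doesn't recovery supply the second day? No, because the hormone has gone by then, and delayed cells may have to reach mitosis in its presence.

I'll repeat both schedules beside a 48-hour exposure, followed by washout and 23 hours in cytochalasin B at 4.5 µg/mL. That arm gets its own controls, also harvested at hour 71. Support for this timing is limited, so running them together will be my check.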